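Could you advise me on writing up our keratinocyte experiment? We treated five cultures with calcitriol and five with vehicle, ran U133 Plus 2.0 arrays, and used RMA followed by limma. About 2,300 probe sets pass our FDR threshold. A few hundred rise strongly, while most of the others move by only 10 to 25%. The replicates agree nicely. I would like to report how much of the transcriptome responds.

Lists like yours can arise when a lopsided response leaves RMA values with a bias that varies with brightness. Tight replicates then make unchanged genes significant, and these can outnumber the real hits.

Before quoting a number, plot the difference between group log2 means against their average, add a lowess line and highlight your hits. Be suspicious if they follow a bend away from zero.

If the line bends or tilts, select one rank-invariant set for all ten arrays. Starting with N noncontrol probe sets, rank within arrays and drop the (N − 5000)/4 whose ranks vary most. Do this four times, ranking afresh each time. Let r be each probe set's across-array mean, trimmed by 25% at each end. For each array x, fit lowess (span 0.25) to x − r against (x + r)/2 using just the 5,000 survivors, which protects the real induction. Subtract the interpolated curve from every probe set.

Check that the plots straighten and replicate variance drops, then rerun limma and compare lists. Vanished hits are not disproved, but they cannot support a claim of widespread change.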